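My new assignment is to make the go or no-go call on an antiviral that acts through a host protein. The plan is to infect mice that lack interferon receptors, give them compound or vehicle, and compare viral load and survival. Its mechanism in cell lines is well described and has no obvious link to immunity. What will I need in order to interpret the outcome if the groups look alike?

A host-directed drug can fail in a strain whose cells do not respond to it. Trifluoperazine inhibits dengue in wild-type macrophages but not receptor-deficient AG129 macrophages, perhaps needing interferon signaling despite acting through endoplasmic reticulum stress in cell lines.

So I need viral RNA and infectious titers from both strains' macrophages, comparing drug with each strain's own vehicle and checking viability and viral growth. If deficient cells respond, an adequately exposed animal failure counts. If only wild-type cells respond, I will leave efficacy undecided and move to an interferon-competent system.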